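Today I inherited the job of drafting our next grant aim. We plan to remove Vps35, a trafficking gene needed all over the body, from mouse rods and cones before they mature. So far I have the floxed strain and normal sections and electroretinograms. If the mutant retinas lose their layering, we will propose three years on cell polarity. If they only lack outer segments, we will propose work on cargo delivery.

That decision could turn entirely on which Crx-Cre I buy. With the 12-kb promoter construct, pigment epithelium and some brain tissue lose the gene too, and whorled retinas in sickly mice could lure me into the polarity aim. I'll specify the 219-kb BAC-Crx-Cre, which can expose outer segment failure while leaving layers and growth undisturbed. Weak light responses won't distinguish those stories. Since this is established for only one gene pair, I'll commit after seeing reporter-negative epithelium beneath tdTomato-positive photoreceptors, along with sections from nine-day-old mutants and their siblings' weaning weights.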